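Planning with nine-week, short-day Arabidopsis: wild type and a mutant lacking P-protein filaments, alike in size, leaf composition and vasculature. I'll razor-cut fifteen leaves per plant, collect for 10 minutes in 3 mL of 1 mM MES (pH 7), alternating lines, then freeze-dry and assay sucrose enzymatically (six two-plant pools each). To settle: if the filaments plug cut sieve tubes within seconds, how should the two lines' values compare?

The collection buffer contains no EDTA, so cut sieve tubes can seal normally and sucrose yield will reflect how much sap escapes before they do. Yield also depends on sugar concentration, so a sweeter mutant could mimic a leakier one. However, these lines match in leaf composition, size and vasculature, leaving no reason to expect the substantial sugar difference that would require. Alternating lines spreads any time-of-day drift across both.

If filaments plug within seconds, wild type should release a brief burst and then little more. The mutant should keep exuding until slower callose sealing, over minutes, or loss of pressure stops the flow. Ten minutes is a suitable window for capturing that difference. Sucrose from other cut cells adds a similar background to both lines, shrinking the ratio without reversing it.

Expected result: the mutant gives clearly more sucrose than wild type, plausibly severalfold, although that size is only a rough guess. Compare sucrose per leaf across the six pools per line. Higher mutant values would support rapid plugging by the filaments.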